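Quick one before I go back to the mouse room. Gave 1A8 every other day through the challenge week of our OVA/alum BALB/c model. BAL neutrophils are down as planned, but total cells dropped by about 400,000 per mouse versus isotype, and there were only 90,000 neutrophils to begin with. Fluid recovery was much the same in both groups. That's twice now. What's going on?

The missing cells are most likely eosinophils, since little else in an OVA/alum lavage is plentiful enough to cover the other 310,000 or more. With matched recovery and the same result twice, I'd treat it as real.

- My best bet is that 1A8 is removing eosinophils directly. In alum-primed, inflamed lungs many can carry low to moderate Ly6G, though the fraction needs measuring in your model. Suspect this especially if lymphocytes and cytokines hold steady. Also check that the vial really is 1A8, because RB6-8C5 hits monocytes too.
- Depletion could have reduced recruitment, which counts alone can't distinguish from direct removal. Neutrophils peak roughly 6 to 24 hours after challenge, so your endpoint count can understate an early wave that helps bring in other cells. Lymphocytes and BAL IL-5, IL-13 or eotaxin would probably fall too.
- The isotype could be raising the baseline, for example through endotoxin. Compare the certificates, and add an OVA group without antibody next time.

Start by converting your existing cytospins or flow files into absolute eosinophil, macrophage and lymphocyte counts per mouse. Then stain blood and BAL from a few challenged mice that haven't had 1A8 for Ly6G, with an FMO control. Gate eosinophils as Siglec-F positive and CD11c low, without excluding Ly6G positive cells. If few carry Ly6G, direct depletion is unlikely to explain a loss this large.

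On the next run, take four or five mice per group about 8 hours after the first challenge to catch the early wave, and digest a lobe at the endpoint. Normal tissue eosinophils with low BAL counts would point to reduced passage into the airspace. Identify neutrophils by CD11b, Ly6C and scatter, excluding Siglec-F positive cells, because injected 1A8 masks Ly6G. If the cause is still ambiguous, see whether a CXCR2 antagonist reproduces the drop.

If eosinophils are down, add an anti-CCR3 arm with its own isotype before crediting neutrophils with any outcome. It should spare neutrophils and remove eosinophils at least as well as 1A8. If both antibodies change your readout, eosinophil loss could explain both results.

While you're in the mouse room, make sure any remaining animals are down for blood collection and frozen BAL supernatant.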